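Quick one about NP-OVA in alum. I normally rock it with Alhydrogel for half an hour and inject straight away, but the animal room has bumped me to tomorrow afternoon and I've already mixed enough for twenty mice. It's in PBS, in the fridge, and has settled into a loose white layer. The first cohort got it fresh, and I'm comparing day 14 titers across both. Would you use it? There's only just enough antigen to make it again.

Yes, I'd use it. A night at 4°C is very unlikely to make a noticeable difference to day 14 titers, and the loose white layer is just Alhydrogel settling normally. Phosphate can displace some ovalbumin from alum over time, but both cohorts' preparations were presumably in PBS, and I'd expect any effect to be small beside the variation between mice.

For tomorrow:

1. Keep the tube sealed, dark and away from the back of the fridge, since freezing damages the gel.
2. Let it reach room temperature while rocking for your usual half hour. It should return to an evenly milky suspension.
3. Keep all the supernatant, because it contains any unbound antigen.
4. Invert the tube before filling each syringe, and load only a few doses at a time, as alum also settles in the barrel.
5. Use the same volume and route as before, and count day 14 from the actual injection.

I'd only remake it if it has frozen, has clumps that won't disperse, or may have been contaminated. Otherwise, note the overnight hold in your records and save the remaining antigen. When you measure titers, run sera from both cohorts on the same ELISA plates with a shared reference serum, so that assay variation doesn't look like a cohort difference.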